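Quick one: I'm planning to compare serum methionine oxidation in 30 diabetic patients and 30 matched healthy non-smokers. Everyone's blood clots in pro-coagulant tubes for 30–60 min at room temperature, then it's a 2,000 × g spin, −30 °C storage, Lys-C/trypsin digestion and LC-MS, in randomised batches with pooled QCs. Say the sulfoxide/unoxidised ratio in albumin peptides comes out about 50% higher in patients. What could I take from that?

Let's start with what routine serum collection was built for: analytes that survive an hour beside blood cells. Does albumin methionine qualify? Cells can release oxidants during clotting, but methionine reacts slowly with peroxide, red cells remove peroxide efficiently, and the albumin pool is huge and has already circulated for weeks. We would need one cool hour to add half the control signal, selectively in patients. With identical handling, that is implausible.

Next we have storage and digestion, which can add some sulfoxide. With comparable storage times and randomised batches, that background is shared, so it would tend to shrink a 50% difference.

Then we look at the donors. The controls are non-smokers, so we should confirm that matching covered smoking. If some patients smoke, we compare the non-smokers alone, since smoking could contribute to the gap.

With that understood, we can take the result as a real increase in oxidation at those methionines in the patients' circulating albumin, consistent with greater oxidative stress in diabetes. The ratio reflects both oxidant exposure and albumin turnover, so we have an association, without proof that glucose caused it or that other proteins behave alike.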